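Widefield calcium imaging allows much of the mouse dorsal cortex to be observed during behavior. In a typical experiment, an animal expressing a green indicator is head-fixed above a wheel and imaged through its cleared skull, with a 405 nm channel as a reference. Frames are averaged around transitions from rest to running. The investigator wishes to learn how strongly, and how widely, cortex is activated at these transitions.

Answering this question requires a matched GFP control. Changing absorption by blood can make calcium-insensitive fluorescence rise rapidly and fall slowly through intact skull, so speed does not establish neural origin. Nor can 405 nm correction be presumed adequate, because absorption depends on wavelength. Record GFP-only animals with identical preparation, expression pattern, optics, behavior, and processing, and attribute to calcium only what clearly exceeds their response. A glass window largely eliminates the fast component while leaving the slow decline. Because the supporting evidence is narrow, test whether your own correction flattens both in GFP.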